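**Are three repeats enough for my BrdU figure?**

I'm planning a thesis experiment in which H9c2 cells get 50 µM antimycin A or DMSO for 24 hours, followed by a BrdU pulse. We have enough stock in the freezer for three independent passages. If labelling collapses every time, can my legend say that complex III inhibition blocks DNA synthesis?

**Best answer:** No, because all three passages would share that freezer stock. At your dose, arrest in H9c2 cells depends on the antimycin A lot. Some material suppresses DNA synthesis, and other material leaves proliferation largely intact, so a perfectly repeatable result does not establish that complex III is responsible. Order lots from a couple of other suppliers and test them alongside yours and DMSO, on the same day and with the same serum batch. Give each lot its own BrdU bar, and leave complex III out of the legend while you run that comparison.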